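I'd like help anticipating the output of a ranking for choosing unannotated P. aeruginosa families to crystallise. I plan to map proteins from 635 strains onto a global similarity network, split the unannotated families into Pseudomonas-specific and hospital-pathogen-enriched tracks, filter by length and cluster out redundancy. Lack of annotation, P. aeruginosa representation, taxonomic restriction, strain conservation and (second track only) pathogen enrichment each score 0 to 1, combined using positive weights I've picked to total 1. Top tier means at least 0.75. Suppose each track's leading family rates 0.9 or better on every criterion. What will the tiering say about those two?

The deciding detail is that your weights are positive and total 1, which makes the combined score a weighted average. Such an average must lie between the lowest and highest of its inputs. A family rating at least 0.9 on every criterion therefore scores at least 0.9 overall, whether it is assessed on the four criteria of the first track or the five of the second, with the weights totalling 1 in each.

Hand-picked weights naturally raise the question of whether another choice would change the tier. For that to happen, a family needs at least one criterion below 0.75 onto which weight could be shifted, and neither of these has one. Even putting almost all the weight on the weakest criterion leaves a margin of at least 0.15. Reweighting could swap their rank with a close competitor, but it cannot move them below the cutoff.

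Both families will be top tier, with scores between 0.9 and 1, under any weighting your scheme allows.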